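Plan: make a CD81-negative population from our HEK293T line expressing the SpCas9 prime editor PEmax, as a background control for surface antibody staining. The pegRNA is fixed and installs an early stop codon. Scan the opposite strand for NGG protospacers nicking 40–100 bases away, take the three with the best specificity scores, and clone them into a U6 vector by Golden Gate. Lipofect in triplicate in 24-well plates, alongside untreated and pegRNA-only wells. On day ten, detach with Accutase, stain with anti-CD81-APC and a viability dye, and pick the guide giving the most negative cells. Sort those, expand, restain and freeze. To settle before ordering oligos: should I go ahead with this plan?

Nicking the opposite strand can increase prime editing, but it also generates indels, and antibody staining cannot distinguish the intended stop codon from a frameshift. The winning guide might therefore give the most disruption without giving the most precise editing. That would matter if the aim were a defined allele. For a staining background control, either route to losing CD81 serves, so the screen measures the property that is needed.

An in-frame deletion could remove the epitope while leaving some protein on the surface. This should be uncommon at an early target site, and such cells would still report background for the same antibody. HEK293T may also carry more than two copies of the gene, but partly edited cells should generally remain positive or dim for this abundant protein. Restaining after expansion will reveal any appreciable carryover.

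False negatives from handling are another possibility. Accutase generally preserves CD81 staining, and untreated cells undergo the same detachment, so serious epitope loss would be visible. The pegRNA-only wells share the lipofection stress and show whether the second nick helps, while the viability dye excludes dead cells. Ten days should allow enough division and turnover to clear most existing protein.

The finished population must also resemble the cells whose background it represents. Sorting a pool from the same parental line makes clonal differences in size or autofluorescence less likely. CD81 loss can alter partner proteins, but there is little reason to expect a material change in nonspecific antibody binding. Finally, the 40–100 base window is conventional, and even modest editing from one of three guides would supply enough cells to sort.

None of these risks is likely to undermine the intended use, and confidence in the design is high. Order the oligos and go ahead as planned.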